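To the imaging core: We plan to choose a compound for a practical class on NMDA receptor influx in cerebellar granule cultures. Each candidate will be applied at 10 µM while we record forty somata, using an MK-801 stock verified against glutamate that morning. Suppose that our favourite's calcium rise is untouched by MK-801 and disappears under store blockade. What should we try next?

Most people would suspect spoiled MK-801, but your glutamate check takes care of that. I am more interested in the fact that both results would come through a single readout. Different interventions can point to the same wrong answer when the thing being scored cannot separate the possibilities. In fruit flies, RNA interference and CRISPR in body tissues can both produce sickly adults although flies inheriting no working copy of the gene are healthy, possibly because unrelated injuries all look like sickness.

Your common score is brightness in the cell body, which can favour stores. A granule cell soma can give exactly the pattern you describe while the compound drives considerable NMDA receptor influx, probably out in the neurites. You might discard a compound that does what you want.

Before changing candidates, run a concentration series extending to at least 30 µM if solubility allows, since somatic sensitivity to MK-801 may emerge only higher up. We will focus to include neurites and analyse them separately from somata and the whole field. Meanwhile, give sister wells ⁴⁵Ca with the compound for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count. Run this with and without 0.5 µM MK-801, subtracting the corresponding compound-free control. If MK-801 removes the evoked uptake, keep the compound on your list, though its action on the receptor may be indirect.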